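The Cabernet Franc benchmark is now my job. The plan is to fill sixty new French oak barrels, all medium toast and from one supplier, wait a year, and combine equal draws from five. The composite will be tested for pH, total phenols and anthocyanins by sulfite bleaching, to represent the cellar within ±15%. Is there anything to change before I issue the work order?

Pooling a few units is safe if they agree, so which result is least likely to agree? I distrust the one that is a net figure. Subtract two similar amounts, and their ordinary wobble becomes a large fraction of the answer.

That describes our anthocyanins once polymerization brings scaled sulfite-resistant color near total color in acid. Five barrels could land well above or below the cellar mean, and the composite would erase any sign of it. Later vintages would be judged against an accident of sampling.

I can't take comfort from the single supplier. Phenols vary by about 3% among such barrels, but this anthocyanin estimate can have a coefficient of variation of 30–50%, probably owing partly to the subtraction. Five barrels would leave me with something like ±45%, and reaching ±15% could mean sampling twenty or more.

I'll strike out the composite and keep every draw separate. First, though, I'll have comparable year-old barrels assayed by both sulfite bleaching and the pH-differential method. That method can give 5–6% even in heavily polymerized wine, but the evidence is slight and the reason unknown. If ours comes in at 10% or below, the order will specify that assay and five barrels. If not, I'll set the count from the spread I find.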